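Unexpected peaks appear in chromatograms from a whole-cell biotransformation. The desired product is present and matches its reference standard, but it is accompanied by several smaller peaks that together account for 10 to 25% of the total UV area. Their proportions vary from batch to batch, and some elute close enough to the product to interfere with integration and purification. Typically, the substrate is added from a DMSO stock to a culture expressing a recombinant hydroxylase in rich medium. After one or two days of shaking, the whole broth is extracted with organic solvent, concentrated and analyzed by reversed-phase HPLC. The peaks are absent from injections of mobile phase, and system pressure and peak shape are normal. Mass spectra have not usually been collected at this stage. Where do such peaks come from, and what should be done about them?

Most are probably medium components and host metabolites, such as indole from E. coli, which whole-broth extraction recovers along with your product. Next likeliest are regioisomers, overoxidation products and host modifications of the substrate, followed by impurities from the stock, solvent or plastics.

Run three controls through the same workup: expressing cells with DMSO alone, empty-vector cells with substrate, and sterile medium with substrate. Peaks appearing without substrate are background, while those needing both substrate and hydroxylase suggest side products. Collect LC-MS data too, looking for gains of 16 (isomers), 14 or 32 Da (overoxidation) over substrate.

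For background, use washed resting cells in phosphate buffer with glucose, and extract in glass. For overoxidation, stop earlier. Persistent isomers call for a shallower gradient or a phenyl-hexyl column, and ultimately another enzyme variant.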